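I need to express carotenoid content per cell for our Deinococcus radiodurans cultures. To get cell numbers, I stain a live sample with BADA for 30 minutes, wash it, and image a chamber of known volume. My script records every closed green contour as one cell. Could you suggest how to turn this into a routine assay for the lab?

Add a membrane stain first, or you will overestimate pigment per cell. Such a BADA pulse outlines the exterior while septa, although growing, remain practically invisible. Two sisters can therefore share one contour, and a sample made of pairs could be undercounted by about half.

Put in 15 µM Nile Red halfway through staining, wash, and count compartments separated by complete red septa. Divide pigment per milliliter by cells per milliliter. This staining behavior is not widely documented, so compare green and red counts by hand in several fields before automating.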